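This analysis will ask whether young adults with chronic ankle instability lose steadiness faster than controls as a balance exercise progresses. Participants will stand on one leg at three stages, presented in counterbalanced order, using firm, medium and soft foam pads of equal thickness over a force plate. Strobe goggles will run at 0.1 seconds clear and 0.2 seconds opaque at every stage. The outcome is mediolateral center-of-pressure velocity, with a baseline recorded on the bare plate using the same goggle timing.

We will analyze stage as an ordered dose. That would be unsafe if the stages advanced through strobe levels, because longer opaque intervals increase occlusion while slowing flicker and may add no difficulty. Here the goggles remain at 67% occlusion and 3.3 Hz throughout. Only the foam changes, and softer foam ordinarily increases sway.

We will calculate 100 × (stage velocity − baseline) / baseline and fit a mixed model containing group, stage and their interaction, with a random intercept for participant. The primary test will be a two-sided comparison of the groups' linear trends across stages.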